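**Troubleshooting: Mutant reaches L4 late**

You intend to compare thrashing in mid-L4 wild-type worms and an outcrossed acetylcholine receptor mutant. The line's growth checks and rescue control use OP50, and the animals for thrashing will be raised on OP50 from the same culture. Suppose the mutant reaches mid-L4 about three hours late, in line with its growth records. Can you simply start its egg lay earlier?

Yes. Extra validation is needed when the food changes between checking a strain and assaying it, since a quiet background mutation can then become severe. That happens in RB2355, which slows badly on HT115 but not OP50 because of *chca-1*, rather than its listed *lev-1* deletion.

Your worms eat OP50 throughout, so their growth checks already apply to the assay, and ordinary background controls are enough. Start the mutant egg lay three hours earlier, confirm mid-L4 by vulval shape, and score thrashing alongside wild type and the rescued line.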